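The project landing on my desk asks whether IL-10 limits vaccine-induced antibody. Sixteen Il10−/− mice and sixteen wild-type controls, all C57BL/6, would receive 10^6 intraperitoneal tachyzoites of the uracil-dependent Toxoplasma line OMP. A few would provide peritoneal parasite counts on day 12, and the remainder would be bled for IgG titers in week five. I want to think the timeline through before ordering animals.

The customary reassurance would be no growth without uracil plus low day 12 counts, but neither tells me these mice will live. This inoculum kills Rag1−/− mice in two to three weeks, multiplying without reverting. It also kills IL-10-deficient mice even though their free peritoneal counts are low, probably through inflammation. I should expect deaths under the current plan.

Early sampling would not answer a week five antibody question, so I will try a lower dose. That is a new condition and needs its own pilot. I will inject four knockouts and four wild-type mice, set humane endpoints, and keep watching beyond day 21 until the intended bleed. From any sick mouse I will count peritoneal parasites, wash them, and reculture them for three days on fibroblasts with and without 300 µM uracil.

If they grow in both conditions, I need new stock. If mice sicken with uracil-dependent parasites, however few, I will pilot another dose or strain. If all eight reach week five in good health, I will order the cohort and use the piloted dose.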